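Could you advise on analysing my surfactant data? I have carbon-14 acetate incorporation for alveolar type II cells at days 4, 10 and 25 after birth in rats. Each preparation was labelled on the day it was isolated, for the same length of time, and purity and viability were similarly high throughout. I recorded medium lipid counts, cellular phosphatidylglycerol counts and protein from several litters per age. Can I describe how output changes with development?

Compare the three ages directly, keeping day 25 and treating each litter as an independent replicate. Your days measure the animal's age, and every preparation spent equally little time outside the lung.

A late time point misleads when it means weeks in one dish, as with unpassaged A549 monolayers. Those cultures can seem to mature while their metabolism fades and cells die. Cells labelled on the day of isolation have had no such history, so there is no reason to restrict your analysis to the first week.

For each preparation, take the extracted lipid counts per millilitre, multiply by the volume of medium and divide by cellular protein. Divide cellular phosphatidylglycerol counts by protein as well. If you have cell counts, repeat the calculation per cell, because cell size may change during development.

Plot the individual litters and estimate the differences between ages with confidence intervals, using one-way analysis of variance if each litter contributed to only one age. You can report the findings as developmental differences in acetate incorporation and labelled lipid release by isolated cells.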